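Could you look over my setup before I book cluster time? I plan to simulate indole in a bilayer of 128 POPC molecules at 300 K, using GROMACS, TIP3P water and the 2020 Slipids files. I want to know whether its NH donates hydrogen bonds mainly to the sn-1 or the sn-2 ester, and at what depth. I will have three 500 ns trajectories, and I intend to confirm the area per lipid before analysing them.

Change to the original Slipids POPC parameters before you start. Under your conditions, the 2020 update improves headgroup and glycerol order, but it makes the sn-1 order error several times larger and puts both esters at the same depth. Those are the two groups you want to tell apart. The area per lipid is the same in both versions, so your check would pass regardless.

1. Build and equilibrate the bilayer with the original POPC, which better matches experimental sn-1 order and thickness.
2. Set the Coulomb and van der Waals cutoffs to 1.4 nm, with Verlet lists, particle-mesh Ewald and dispersion corrections.
3. Calculate hydrogen bonds and indole depth against each ester separately.
4. State in your paper that the original describes headgroup and glycerol order less well and misrepresents splitting at glycerol g1. Both versions get the splitting at sn-2 C2 and C3 wrong.
5. As a precaution, repeat a key indole run with the update. The effect of the version on solute contacts is not established.

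If you would prefer to keep the update, first run about 200 ns without indole for each version, at identical settings. Compare per-hydrogen order parameters with NMR values at 300 K, segment by segment. Look for a mean absolute sn-1 error near 0.03 instead of 0.01, a gap above 0.02 between the hydrogens on sn-1 C2 or C3, or equal mean ester depths. That last criterion rests on structural reasoning and not on measured depths. Keep the update if it passes, and use the original if it alone passes. If both fail, inspect the topology, settings, sampling and analysis.

The cause is unsettled. The glycerol refit might distort how the sn-1 chain leaves the backbone, or a torsion near that ester might be faulty or misassigned, in the release or just in a particular topology. The comparison cannot distinguish these. The original avoids the defect in either case, so book your time for the original at 1.4 nm.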